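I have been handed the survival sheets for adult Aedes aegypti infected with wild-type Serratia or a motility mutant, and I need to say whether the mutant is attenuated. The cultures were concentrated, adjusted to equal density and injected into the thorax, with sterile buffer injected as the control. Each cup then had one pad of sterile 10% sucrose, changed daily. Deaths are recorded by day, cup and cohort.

Could a shortage of clean water distort this comparison? That happens when a dense bacterial suspension in sugar is the only drink, because the restriction can shorten life by different amounts for different strains. Here the bacteria went in by needle, and every group drank clean sucrose, which also supplies water. I therefore have no reason to request extra cups with water feeders. I will plot Kaplan-Meier curves, use the buffer group to gauge injection injury, and compare the strains in a survival model accounting for cup and cohort.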